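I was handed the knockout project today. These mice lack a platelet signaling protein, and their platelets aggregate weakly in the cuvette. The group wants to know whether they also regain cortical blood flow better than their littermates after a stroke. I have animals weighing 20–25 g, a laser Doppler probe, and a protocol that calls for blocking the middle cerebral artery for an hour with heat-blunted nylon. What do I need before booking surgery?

I should coat the blunted filaments with about 5 µg of fibrillar collagen each, by dipping them repeatedly in a 1 mg/ml suspension and air-drying. With plain nylon, even my wild types could regain over four fifths of their flow, leaving the knockouts little chance to do better. Collagen activates platelets, so obstruction should persist after withdrawal and hold recovery nearer a third. That expectation rests on thin evidence, so I will first try coated and bare filaments of equal diameter in wild types and look for a lasting deficit.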